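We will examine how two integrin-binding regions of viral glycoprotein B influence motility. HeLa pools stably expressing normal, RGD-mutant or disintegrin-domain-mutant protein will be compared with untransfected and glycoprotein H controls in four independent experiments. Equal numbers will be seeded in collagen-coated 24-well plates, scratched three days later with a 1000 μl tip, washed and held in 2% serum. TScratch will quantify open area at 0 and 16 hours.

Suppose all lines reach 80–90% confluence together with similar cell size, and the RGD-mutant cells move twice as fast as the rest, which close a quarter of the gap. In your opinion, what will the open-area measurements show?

The informative detail is that equal numbers of cells reach the same confluence after three days, with similar cell size. Scratches fill through division as well as movement, so a glycoprotein that accelerated growth could pass for one that increased motility. Those three days, however, already amount to a growth comparison. HeLa cells double roughly daily, and a line dividing even 20% faster would have about 50% more cells by the time of scratching, which would be obvious.

Any growth difference small enough to hide within 80–90% confluence would change relative cell numbers by only a few percent over 16 hours, and 2% serum should tend to slow division further. Proliferation may contribute a little to closure in every well, but it cannot plausibly create or conceal a twofold difference here.

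The open area should therefore follow migration speed. With comparable starting widths, the area covered is proportional to the distance the edges advance, so cells moving twice as fast will close half the gap while the others close a quarter. The edges will still be well apart at 16 hours, so complete closure will not compress the difference.

TScratch should show about 50% of the initial wound area remaining open for the RGD mutant, against about 75% for normal glycoprotein B, the disintegrin-domain mutant, glycoprotein H and untransfected cells, with each well normalised to its own starting image. For illustration, an 800 μm gap would narrow to about 400 μm and 600 μm, respectively. The RGD mutant will have closed twice as much area and left two-thirds as much open, reflecting its faster migration.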